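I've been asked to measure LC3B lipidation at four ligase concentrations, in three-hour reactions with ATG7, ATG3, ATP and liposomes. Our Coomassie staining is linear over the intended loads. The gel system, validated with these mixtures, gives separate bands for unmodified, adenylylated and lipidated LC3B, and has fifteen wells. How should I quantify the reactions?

Saturated staining would be most people's concern, but my loads are within the linear range.

Assigning product by mobility also gives me pause, since it overcounts whenever a related form runs in the same place. In this assay, ATG7 and ATP make soluble AMPylated LC3B, which can hide within LC3B-II and inflate lipidation. That requires the two to overlap, however. The adenylylated form is that very intermediate, and our gel gives it its own band.

Whole reactions will therefore do, with no pelleting. I'll stop each with sample buffer, run equal volumes alongside the routine controls, and measure the background-subtracted bands. Percent lipidation is 100 times the LC3B-II band divided by the sum of all three.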